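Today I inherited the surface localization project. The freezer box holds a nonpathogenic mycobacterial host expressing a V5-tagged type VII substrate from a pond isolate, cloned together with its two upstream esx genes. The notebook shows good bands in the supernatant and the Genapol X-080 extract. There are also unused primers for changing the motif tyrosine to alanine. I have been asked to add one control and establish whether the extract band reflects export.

These bands arise in different ways. The supernatant holds protein that the cells released, whereas the extract holds protein that stayed attached until detergent removed it. The requirements can differ, so those primers might give me a clean supernatant and an unchanged extract. I could not call that remaining band background.

I will therefore delete the esx pair, which can remove both signals while sparing production. The promoter, substrate ribosome-binding site, coding region, motif and V5 tag will stay as they are.

For each strain I need whole cells, supernatant, extract and extracted pellet, probed for V5, a lysis marker and a native surface protein. I will accept the control if V5 disappears from both outside fractions, remains easy to detect in cells, and the markers behave normally. I should not insist on a buildup inside.

The precedent is slim, so my protein may behave differently. If it stays extractable, I will try a secretion system mutant. Either way, I will stain intact bacteria to assess exposure separately.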